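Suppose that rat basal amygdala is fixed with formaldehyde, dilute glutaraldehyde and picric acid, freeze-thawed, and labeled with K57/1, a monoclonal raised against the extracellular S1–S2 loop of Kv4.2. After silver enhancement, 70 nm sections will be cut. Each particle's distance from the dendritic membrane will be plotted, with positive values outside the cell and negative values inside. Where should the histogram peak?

The problem invites us to convert a position in a protein model into a position in a micrograph. Yet a model describes the native molecule, while a micrograph records where a reagent settled in chemically treated material. When the two disagree, it is tempting to blame imprecise measurement, and so to explain away a real result.

Here the model suggests a positive peak. An analyst committed to it would treat negative distances as scatter or as an internal pool, and would underestimate membrane-associated channel.

The right answer has to come from experience with the antibody: the peak should be negative, close to the membrane. In tissue fixed this way, K57/1 specifically labels the cytoplasmic side. Its peroxidase product and replica labeling point the same way, so large silver grains and slanting sections cannot be the explanation. The true cause is unknown, and the evidence is too qualitative to supply an exact distance or a rule for other antibodies.

To build the histogram, use only cleanly cross-sectioned membranes, and measure equally far in both directions. Plot a C-terminal Kv4.2 antibody alongside, and check specificity in identically processed wild-type and knockout mice. If the inner peak is shared by both antibodies and depends on the protein, center the counting window on it.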